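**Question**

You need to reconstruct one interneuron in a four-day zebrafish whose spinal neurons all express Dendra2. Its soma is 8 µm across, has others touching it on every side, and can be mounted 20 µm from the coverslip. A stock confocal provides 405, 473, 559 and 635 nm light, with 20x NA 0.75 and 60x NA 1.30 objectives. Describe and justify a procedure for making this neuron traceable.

**Model answer**

The task demands selectivity along the optical axis, where there is responsive material on both sides of the target. A change triggered by one wavelength tends to extend furthest in that direction, since the converging and diverging light also triggers it.

With 405 nm, the converted zone would be roughly 12 µm thick, exceeding this soma. Neighbours would fill with red protein, and their branches could be drawn as part of the interneuron.

Primed conversion should narrow the zone to about 4 µm, judging from gels. Blue light prepares a short-lived state that red light converts, and this double requirement probably produces the confinement. The stock microscope is sufficient, without any beam-separating attachment.

Choose the NA 1.30 lens, because lower apertures widen the zone. Set 473 nm to 2–4 µW and 635 nm to 1–2 mW at the specimen. Scan a central 4–5 µm circle with both simultaneously, at the fastest speed, about 2 µs per pixel, for up to a minute initially. Verify in side views that no other soma is red, then allow 2–4 hours for the neurites to fill.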